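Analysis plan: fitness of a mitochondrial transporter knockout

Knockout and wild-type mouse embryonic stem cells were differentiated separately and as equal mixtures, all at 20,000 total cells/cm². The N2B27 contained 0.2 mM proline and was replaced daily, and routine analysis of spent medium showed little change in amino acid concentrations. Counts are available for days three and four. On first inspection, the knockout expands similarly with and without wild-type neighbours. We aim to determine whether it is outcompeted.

We will take the counts at face value and use the standard growth comparison. Fold expansion will be the number of knockout cells recovered divided by the number plated. The primary outcome will be 1 − (coculture expansion / monoculture expansion) on day four, with day three as a secondary outcome. Each independent differentiation will contribute one value to the mean and confidence interval.

Apparent escape can be misleading when cultures are crowded or short of proline. Defective cells then retain the protective ATF4 response that proline uptake would otherwise repress, which is why sparse cultures tend to eliminate them best. Findings on density differ among laboratories, so anyone adapting this plan to heavier seeding should check it with twofold dilutions.

Here, seeding was already sparse, and proline remained available between feeds. Nutrient depletion therefore offers no explanation for survival, and no reseeding or supplementation is planned. A narrow interval around zero will be reported as no appreciable elimination under these conditions. A wide interval will be reported as inconclusive.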